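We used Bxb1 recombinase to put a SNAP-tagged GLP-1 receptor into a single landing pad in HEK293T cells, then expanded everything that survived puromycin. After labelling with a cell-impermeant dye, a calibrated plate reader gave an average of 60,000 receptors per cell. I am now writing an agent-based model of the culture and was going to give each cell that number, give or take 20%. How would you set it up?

Run the labelled pool through a flow cytometer and let its histogram supply your model's distribution. A plate reader averages the well, and surviving puromycin demonstrates only resistance. Even from a single landing pad, some receptors may be undetectable in many cells and abundant in others. If half your cells lack receptor, the remainder average 120,000, and your proposed model would describe hardly any of them.

Label parental cells identically to establish background and the positive gate. Keep all live single cells, subtract background, normalise the average to 60,000, and assign each agent a randomly chosen value. Confirm that the agents reproduce both the dim fraction and the bright tail.

Meanwhile, treat your 20% spread as one candidate. Add populations with negative fractions f of 0, 0.25 and 0.5, whose expressers are lognormal with mean 60,000/(1 − f) and coefficients of variation from 35% to 150%. Try giving the negatives a few receptors as well. These settings only probe sensitivity. How often pools are uneven is poorly established, and yours may prove uniform.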